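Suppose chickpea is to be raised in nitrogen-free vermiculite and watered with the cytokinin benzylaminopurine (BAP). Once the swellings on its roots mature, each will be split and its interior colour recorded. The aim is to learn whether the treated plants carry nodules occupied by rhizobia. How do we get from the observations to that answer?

A pink record arises by two routes. Rhizobia produce infected nodules, and BAP produces uninfected pseudonodules that become pink with age, a consistent though unmeasured appearance. Hence:

pink count = pink infected nodules + pink pseudonodules.

One count cannot fix two unknowns. Uninoculated BAP-treated controls expose the second route, and toluidine blue sections separate the two, because infection gives large, dark purple cells and pseudonodules have smaller cells without internal stain. Doubtful cases call for culturing isolates and seeing whether they nodulate fresh, sterile-grown plants. Therefore include those controls and assign infection by section.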